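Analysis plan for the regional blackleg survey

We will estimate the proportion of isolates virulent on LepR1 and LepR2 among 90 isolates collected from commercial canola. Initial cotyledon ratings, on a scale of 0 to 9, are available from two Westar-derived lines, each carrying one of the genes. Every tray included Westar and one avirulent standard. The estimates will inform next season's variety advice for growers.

High initial ratings will be classed as undetermined until retested. Counting all means above 6 could inflate virulence frequencies, because a Westar-derived background can weaken these genes until avirulent isolates appear almost fully virulent. Our tray standard cannot exclude this, since only some avirulent isolates are affected. Retesting in a strong background therefore has first claim on growth room space.

1. We will obtain homozygous, single-gene Topas introgression lines for LepR1 and LepR2 and confirm the identity of each seed lot.
2. All isolates will also go onto Topas itself. Any test in which Topas fails to exceed about 8 by 14 days will be rerun, since slow disease can be mistaken for resistance.
3. Each differential will be calibrated against four known avirulent isolates and one virulent isolate. We expect about 2–5 and above 8, respectively, and will fix separate cutoffs for each gene from the observed values.
4. We will rate about 32 lesions on eight seedlings per isolate and line at 10 and 14 days, and plot the distributions. Late collapse or mixed reactions will be flagged as possible weak expression. The earlier rating will not replace retesting, as misleading scores can already be present by then.
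5. An isolate will count as virulent when disease on the validated differential approaches that on Topas. It will count as avirulent when the differential clearly resists and Topas is fully diseased, whatever its initial rating. Other outcomes will stay undetermined, and clear ones will need no further host.

We will report all three categories for each gene. Undetermined isolates will support no claim that resistance has either failed or held.

The expected ranges come from sparse evidence, so we will check them against our controls and will not use them to adjust the initial ratings. Advice to growers will state that cotyledon reactions do not establish field performance.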